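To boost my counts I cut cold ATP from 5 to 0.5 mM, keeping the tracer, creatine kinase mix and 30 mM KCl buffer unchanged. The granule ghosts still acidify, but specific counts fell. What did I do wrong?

Most likely 30 mM chloride is now too high. With the same tracer, less cold ATP would normally give equal or higher counts, even though fewer moles enter, but the chloride optimum in granule ghosts falls as you lower ATP.

1. Retune the chloride first. The optimum is near 5 mM at 1 mM ATP, and uptake drops steeply above it. The mechanism is uncertain, but acidification and most of the inside-positive potential that drives uptake persist. Try 5 mM KCl, or better, titrate 0, 2, 5, 10, 20 and 30 mM total chloride, counting any MgCl2. Balance osmolarity with sucrose or potassium acetate, since sulfate and phosphate inhibit.

2. Free magnesium may have shifted. If you kept magnesium at about 5 mM, much more is now unbound. If you diluted a MgATP stock, phosphocreatine or any chelator may leave too little. Aim for about 1 mM free in both conditions, using magnesium acetate.

3. Regeneration may be inadequate, which 5 mM ATP would have concealed. Suspect this if uptake plateaus early, and try fresh creatine kinase with 5 to 10 mM phosphocreatine.

If less chloride doesn't help, follow oxonol V at both ATP concentrations for your full incubation, because ATP fuels the pump too. A smaller signal from the outset points to a slower pump or insufficient magnesium, while a fading one suggests depletion.

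Then compare 0.5, 1, 2 and 5 mM ATP, each at its own best chloride, with and without bafilomycin. If lower ATP still loses, return to 5 mM and add more tracer.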